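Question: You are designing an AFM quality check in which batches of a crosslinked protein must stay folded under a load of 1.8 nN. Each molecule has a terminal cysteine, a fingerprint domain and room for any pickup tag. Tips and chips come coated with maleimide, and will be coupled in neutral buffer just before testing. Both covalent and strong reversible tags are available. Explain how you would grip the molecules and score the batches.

Model answer: A proof test requires the rig to outlast the specified load, and the choice of grip decides whether the rig's other links are loaded once or often. Where those links are improved by stresses that they withstand, a grip that slips can build a stronger rig than a grip that never yields.

The links in question are the maleimide-thiol adducts. A covalent tag would take each tether to failure at the first attempt, possibly below 1.8 nN. Sound batches might then be failed for detaching, or poor ones passed because nothing unfolded.

I would use a strong reversible pair such as Fgβ/SdrG, which can exceed 2 nN on anchors where covalent pickup tends to reach less. Its advantage is thought to come from repeated stretching, which promotes hydrolysis of the weaker, closed succinimide ring to a stronger, open form. I would confirm the range in a pilot, fix the loading rate, and accept only single tethers with the correct fingerprint. A molecule passes if it reaches 1.8 nN folded and fails if it unfolds earlier. One that detaches sooner while still folded is recorded as untested.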